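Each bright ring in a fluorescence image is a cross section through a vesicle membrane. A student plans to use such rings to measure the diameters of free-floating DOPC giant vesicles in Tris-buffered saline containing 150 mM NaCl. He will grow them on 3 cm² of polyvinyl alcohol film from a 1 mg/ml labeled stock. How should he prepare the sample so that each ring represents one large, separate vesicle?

A hurried harvest by tapping would deliver bunches of touching rings instead of separate vesicles. Low salt produces closed spheres, but saline produces crowded, surface-bound domes, which a jolt detaches together. Sonicating afterward shrinks and damages them.

It follows that vesicles must grow apart and leave gently. Spacing requires sparse, uniform lipid: 1.3 µg/cm² × 3 cm² ÷ 1 µg/µl gives 3.9 µl. Gentle release means slowly pipetting 200 µl of buffer up and down just above the swollen film, without tapping. Yields are unmeasured, so he should inspect the transferred vesicles and use less lipid if they still cluster.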